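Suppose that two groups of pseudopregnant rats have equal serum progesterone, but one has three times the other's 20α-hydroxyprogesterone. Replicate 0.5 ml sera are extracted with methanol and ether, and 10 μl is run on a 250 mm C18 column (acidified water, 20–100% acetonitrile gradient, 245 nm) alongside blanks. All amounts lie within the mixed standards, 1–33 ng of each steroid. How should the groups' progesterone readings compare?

I need to work out whether extra 20α-hydroxyprogesterone has any route into the progesterone reading. Both steroids carry the same conjugated ketone and absorb similarly at 245 nm, so the detector cannot distinguish them, and any overlap would inflate progesterone in the group with more metabolite.

However, reducing the C20 ketone to an alcohol changes hydrogen bonding enough to shift retention usefully on C18 in acetonitrile. With a 250 mm column and an ordinary gradient, I would roughly expect a separation of a minute or more, against peak widths of 0.2–0.3 minutes. For tripling the metabolite to raise progesterone by 10%, starting from similar amounts, about 5% of its peak would have to fall within the progesterone window. At that spacing, spillover should be well below 1%, and poor resolution would be obvious in the mixed standards.

Could one steroid displace the other, so that mixtures misrepresent each alone? That requires competition for the stationary phase. The largest load is 66 ng combined, whereas such a column generally tolerates tens of micrograms of neutral compounds, leaving a margin of at least a hundredfold. The detector has room too. A 33 ng injection is about 0.1 nmol, which in a peak of roughly 0.2 ml gives around 0.01 absorbance units, far below saturation. Even 1 ng gives a few tenths of a milli-absorbance unit, small but measurable on a quiet baseline.

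Finally, I wonder about competition during extraction. Each serum sample contains perhaps tens to hundreds of nanograms of these steroids, far below what the solvents can dissolve, and methanol releases them from binding proteins. The fraction of progesterone recovered should therefore be independent of the metabolite level.

I expect the two groups to give the same progesterone readings within assay scatter, with a separate 20α-hydroxyprogesterone peak about three times larger in one group.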